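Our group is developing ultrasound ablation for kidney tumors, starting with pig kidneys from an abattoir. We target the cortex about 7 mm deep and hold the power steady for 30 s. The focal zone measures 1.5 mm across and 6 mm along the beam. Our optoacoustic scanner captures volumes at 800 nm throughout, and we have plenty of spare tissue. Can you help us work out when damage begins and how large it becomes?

First find out which way coagulation shifts your signal. In brain near 780 nm, the focus can brighten and then fade under continued heating, probably because coagulated tissue scatters light away. The core may then show less gain than its neighbors, defeating a brightness threshold. Even there, laboratories have had mixed results, and other tissues or wavelengths can show an increase. Ablate some spare kidney and compare its focal traces with histology. If confirmed lesions show no downturn, do not use the rules below.

If they do turn downward before switch-off, collect roughly 10 s of baseline per run and calculate (S − B)/B, with S the voxel signal and B its baseline median. Exclude voxels that sink from the first moment of heating as likely limited-view artifacts, but preserve any that rise first.

Next, group the voxels into nested ellipsoidal shells centered on the target, and average each group. Your axial-to-lateral ratio is h = 4, giving r = √(x² + y² + (z/4)²), where z is the beam direction. Begin with 0.25–0.5 mm shells, as resolution and noise allow. The moment the central trace reverses is your probable onset, although this timing has not been independently validated.

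The decisive step is to fit every shell with A(1 − exp(−t/τ)). Restrict this to the 30 s exposure so that cooling cannot imitate damage. Mark shells with an interrupted rise and R² under 0.95, provided they rose above noise, because flat traces fit badly too. If motion interferes in later animal work, substitute the tentative criterion of a minimum slope below −5% per second.

The boundary lies within the outermost marked shell. Put its inner and outer radii into V = (4/3)πhr³ for a coarse range, which may run small. Tune both cutoffs histologically and confirm that unexposed cortex stays flat. Keep targets within the 1–2 cm reach of the light and away from large vessels, which can distort lesion shape.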